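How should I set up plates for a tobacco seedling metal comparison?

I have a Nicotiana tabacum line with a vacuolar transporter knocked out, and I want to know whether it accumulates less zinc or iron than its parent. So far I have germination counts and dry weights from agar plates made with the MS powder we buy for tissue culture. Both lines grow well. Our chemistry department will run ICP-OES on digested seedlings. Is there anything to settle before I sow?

Settle the medium first. Commercial MS can contain citrate (50 µM in one product), a chelator that the standard formula lacks. It can lower seedling iron and open a zinc gap between genotypes that otherwise look alike. Using one powder for both lines won't cancel this, because they may respond differently. Build your baseline from individual salts and make citrate its own treatment.

1. For macronutrients, use these final amounts in mg/L: NH₄NO₃ 1650, KNO₃ 1900, CaCl₂·2H₂O 440, MgSO₄·7H₂O 370 and KH₂PO₄ 170. Dissolve the calcium separately.

2. Add micronutrients from 1000× stocks to give, in mg/L, H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025. Supply a final 27.8 mg/L FeSO₄·7H₂O and 37.3 mg/L Na₂EDTA·2H₂O from a 100× stock stored dark.

3. Check your supplements for citrate. Divide the batch in three and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.

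4. Sow both lines on all three. If you want to keep using your powder, request its full composition and run it alongside.

5. Collect at least three replicate pools at exactly matched ages, and a later set if possible, since differences can emerge with age even without citrate. The Arabidopsis guideline is about 200 seedlings per pool at day 10, so ask your analyst how much tobacco tissue is needed.

6. Calculate knockout divided by parent for each metal and medium, and test the genotype-by-citrate interaction. A steady ratio suggests citrate matters little. Report a citrate-dependent difference as conditional, stating the medium's source and citrate level.

The evidence is thin and comes from Arabidopsis, so this series is also your check on whether tobacco behaves similarly.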